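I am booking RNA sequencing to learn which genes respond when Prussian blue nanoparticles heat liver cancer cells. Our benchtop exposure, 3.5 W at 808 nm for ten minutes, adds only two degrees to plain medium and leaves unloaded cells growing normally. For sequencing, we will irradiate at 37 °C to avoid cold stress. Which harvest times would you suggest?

Harvest times must wait, because 3.5 W will probably injure unloaded cells at 37 °C and confound your expression profiles. Their limit could drop to around 0.7–1.2 W, however reassuring a dose calculated from two degrees looks. That range is only a lightly supported guide. Using your final warmed setup, irradiate unloaded cells at 0, 0.35, 0.7, 1, 1.4 and 1.8 W. Assess metabolism and cell number the following day. Pick a setting beneath any decline, with at least 90% of sham viability in three repeats, and pilot your time course there.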